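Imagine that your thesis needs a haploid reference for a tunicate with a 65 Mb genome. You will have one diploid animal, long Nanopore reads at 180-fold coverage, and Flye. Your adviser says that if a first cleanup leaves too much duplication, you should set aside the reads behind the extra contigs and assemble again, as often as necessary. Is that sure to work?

Without that step, a single purge can leave you with many allelic duplicates, and your contigs stay as the assembler first built them.

So, will it clear the flagged duplicates? Yes. With data like yours, repetition eventually leaves none flagged, and contigs typically get longer in the first few rounds. Will it beat purging again and joining contigs? Nobody has made that comparison.

Here is what you do. Flag with purge_dups, checking the cutoffs each time because your depth is shrinking. Use LAST and last-split to place reads uniquely on everything, flagged contigs included. Throw out the flagged contigs' reads, assemble from nothing, and go around until the flags are gone.

Save every round, because the winner need not come last. You want high contiguity, few duplicated BUSCOs, and essentially undiminished completeness. If your re-purged first draft does equally well before joining, keep it. Otherwise, map all your reads to the winner. Should you find unspanned joins or new regions at double the diploid depth, step back to an earlier round. If you find neither, use it.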